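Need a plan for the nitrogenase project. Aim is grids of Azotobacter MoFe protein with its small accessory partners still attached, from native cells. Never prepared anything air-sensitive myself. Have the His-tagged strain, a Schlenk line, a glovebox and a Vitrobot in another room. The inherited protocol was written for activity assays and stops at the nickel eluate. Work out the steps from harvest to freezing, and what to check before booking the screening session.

I'd purify quickly in low salt and freeze the same day, since activity protocols often wash partners away. The Vitrobot is your main oxygen risk, so rehearse with someone experienced, using reduced methyl viologen, which loses its blue in air.

1. Move plastics into the box two days ahead and aim for under 2 ppm oxygen. Degas 50 mM Tris pH 8, 150 mM NaCl on the Schlenk line, then add fresh 2 mM dithionite.
2. Harvest cells fixing nitrogen, or three to four hours after ammonium removal. Start with 20 to 50 g.
3. Lyse by osmotic shock or sonication in the box, with DNase. Omit any heat step and spin in sealed tubes at 50,000 g for 45 minutes.
4. Bind to nickel, wash briefly with 20 mM imidazole and elute with 250 mM. Keep every fraction for gels.
5. Desalt immediately. Add gel filtration only if a trial shows the partners survive it.
6. Prepare 1 to 4 mg/mL samples in crimped vials, without glycerol, and snap-freeze spares.
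7. Have the ethane and glow-discharged grids ready first. Apply 3 µL with an argon-flushed gastight syringe, blot for 3 to 4 seconds at 100% humidity and plunge immediately. Raising dithionite to about 20 mM just beforehand buys seconds of protection, at some cost in contrast. A plunger inside a glovebox is better if you can borrow one.

Before booking, confirm the partners by mass spectrometry and a gradient gel, and their attachment by anaerobic native PAGE or coelution. Check acetylene reduction with Fe protein, including a sample taken through a mock transfer, and look for aggregates by negative stain.

If partners wash off, try 0.5 mM BS3 in HEPES before gel filtration. If they were never bound, revisit the strain, because assembly factors mostly bind immature MoFe protein, which accumulates in nifH or nifB deletions. Make six to eight grids, some with a little detergent to counter preferred orientation.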